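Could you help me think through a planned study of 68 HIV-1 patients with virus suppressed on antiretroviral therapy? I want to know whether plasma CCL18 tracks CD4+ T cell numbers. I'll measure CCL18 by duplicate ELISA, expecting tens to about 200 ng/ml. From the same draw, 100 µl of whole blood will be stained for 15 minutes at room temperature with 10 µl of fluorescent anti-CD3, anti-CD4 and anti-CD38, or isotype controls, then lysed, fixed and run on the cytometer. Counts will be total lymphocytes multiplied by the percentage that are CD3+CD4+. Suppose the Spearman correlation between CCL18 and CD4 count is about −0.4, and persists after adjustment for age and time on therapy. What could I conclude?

Your count multiplies two measurements, so I would first check that they share a denominator. Monocytes carry some CD4, but requiring CD3 keeps them out of the numerator. They or unlysed red cells could still enter the lymphocyte gate and lower the percentage. To create your correlation, that error would have to be large and rise with CCL18. In fresh blood with sensible gating it is probably around ten percent or less, whereas CD4 counts in treated patients commonly differ severalfold. It would mostly weaken a real association.

On the ELISA side, tens to 200 ng/ml exceeds the range of many CCL18 kits, and saturation would compress the ranks at the top. Routine dilution onto the standard curve deals with that, and the remaining assay error should be small against your expected spread. Since the ELISA and cytometry use separate reagents and detection, a shared artefact is unlikely.

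The larger limit is interpretation. A low CD4 nadir, coinfection or persistent inflammation could both raise CCL18 and restrict CD4 recovery, and adjusting for age and time on therapy would not remove those influences. They could explain why the two track each other, but would not make the tracking false.

You could conclude that, among these virally suppressed patients, higher plasma CCL18 is moderately associated with lower circulating CD4+ T cell counts, and that age and treatment duration do not account for it. With 68 patients, a Spearman coefficient of −0.4 gives p of roughly 0.001 and a rough 95% interval of −0.2 to −0.6. That answers your question, although the relationship is too loose to predict an individual's count. A single draw cannot show that CCL18 causes poor recovery or that the two change together within a patient.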